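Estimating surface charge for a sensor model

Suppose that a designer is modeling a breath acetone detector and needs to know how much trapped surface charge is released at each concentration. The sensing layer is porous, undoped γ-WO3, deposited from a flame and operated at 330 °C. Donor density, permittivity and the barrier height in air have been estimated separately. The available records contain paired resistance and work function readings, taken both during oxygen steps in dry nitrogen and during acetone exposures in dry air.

In the planar depletion approximation, surface charge scales with the square root of barrier height. Any error in band bending therefore passes into the model. Work function does not supply band bending directly, because Δφ = qΔVs + Δχ + Δ(Ec − EF) also includes electron affinity and the bulk Fermi position.

Conventionally, dry oxygen steps are taken to isolate the first term. On this oxide, however, they can trace a non-monotonic relation between resistance and work function, which calibrates nothing. Dipoles from molecularly adsorbed oxygen are a possible cause. The evidence is limited, so each phase and composition needs its own test.

First, verify that the apparatus gives classical behavior with SnO2.

Second, graph the tungsten oxide's R and φ individually against oxygen concentration. Both must rise reversibly, and ln R must be linear in φ. This is the decisive check. If it fails, leave the series unfitted, including any portion that looks straight.

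Third, analyze acetone separately at constant oxygen, from below 1 ppm to tens of ppm. Fit ln(R/R_air) = Δφ/(mkT), where kT is 52 meV. This relation can remain linear despite a failed oxygen series, and it is then the better evidence of how the film responds.

Fourth, decide whether a depletion model is reasonable. A line with m near one is compatible with it. A value far below one calls for a noise-floor check and spectroscopy before any charge is calculated.

Fifth, obtain qΔVs = m_ref·kT·ln(R/R_air) and Δχ = Δφ − qΔVs. Single values require an independently validated m_ref and an unchanged bulk. Otherwise, use a range of plausible slopes, informed by the acetone fit. That fit cannot validate itself, because its slope may contain a proportional dipole contribution.

Finally, for each slope, add ΔVs to the barrier in air and calculate the charge magnitude per area as Q = √(2qεN_dVs), where ε is absolute permittivity and N_d is donor density. This assumes grains much larger than the depletion depth. Subtract Q from its value in air, and give the designer the resulting range.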